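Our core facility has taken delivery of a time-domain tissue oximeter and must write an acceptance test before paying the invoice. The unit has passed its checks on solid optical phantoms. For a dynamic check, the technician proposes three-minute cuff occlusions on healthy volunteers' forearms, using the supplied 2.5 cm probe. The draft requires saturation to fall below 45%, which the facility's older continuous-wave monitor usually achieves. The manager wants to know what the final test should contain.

**Question 1: Would a working unit meet the draft requirement?**

It would usually fail. For this kind of instrument on resting brachioradialis under roughly 4 mm of fat, a reasonable expectation is a start near 70% and a loss of about 4 points each minute. Subtracting three minutes of that loss leaves about 58%. Getting to 45% would take over six minutes, even with no slowing.

A continuous-wave monitor can fall around 2.5 times as fast on the same arm. Rates do not transfer between instruments, and greater depth sensitivity need not make them steeper. Calculating a limit from muscle oxygen use would risk the same false rejection.

**Question 2: What procedure should replace it?**

First, request reference traces for this model, probe spacing and fitting algorithm. The round figures above have limited support, and layered fits or wider spacings need their own values.

Second, specify the brachioradialis, measure the fat above it, and obtain a steady resting reading. Third, inflate for a fixed three minutes and verify that the finger pulse is lost, so that the cuff is judged independently of the unit being tested.

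Fourth, fit the opening minute's slope and compare the observed minimum with baseline minus rate times duration. Fifth, fit recovery between deflation and the return through baseline, looking for roughly 1 point per second and a subsequent overshoot.

Try this on several people before fixing limits. Although 3 to 5 points per minute is typical, about half of healthy arms may lie outside that band.

**Question 3: Can the older monitor serve as the referee?**

No, because it is not a gold standard. Paired readings can show only whether users may interchange the devices. Plot their difference against their mean for the full cycle, and check whether either output saturates at its reporting limits. If disagreement varies with saturation, a constant correction will fail however small the average bias is.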